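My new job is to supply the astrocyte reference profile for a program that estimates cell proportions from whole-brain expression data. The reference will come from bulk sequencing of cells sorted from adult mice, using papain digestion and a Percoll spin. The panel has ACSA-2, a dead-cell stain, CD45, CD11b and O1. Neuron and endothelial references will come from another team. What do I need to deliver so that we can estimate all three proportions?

The program will treat everything in my reference as astrocyte RNA. If that includes neuronal and vascular transcripts, it may confuse the very populations we want to separate. So the sorting gate comes before any modelling.

Taking all ACSA-2-positive events would be easiest, but including the intermediate ones raises both neuronal and endothelial markers, even after live, singlet and lineage gating. Few adult neurons may survive, yet the library records whatever RNA I collect. The intermediate events might be other cells and debris, or damaged astrocytes carrying foreign RNA. Nobody knows, and excluding them helps either way.

I'll keep the exclusions, draw high and intermediate gates, and confirm that their scatter profiles differ. Because the evidence is limited and the increase has no established size, I'll first compare high-only, combined and unsorted samples by qPCR and record yields.

After sequencing, I'll compare log2 transcripts per million for Slc1a2 and Aldh1l1 against Tubb3, Snap25 and Syt1, and against Pecam1 and Tie1. I expect residual signal. I'll deliver a high-only reference, once I've confirmed that both sets are low.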